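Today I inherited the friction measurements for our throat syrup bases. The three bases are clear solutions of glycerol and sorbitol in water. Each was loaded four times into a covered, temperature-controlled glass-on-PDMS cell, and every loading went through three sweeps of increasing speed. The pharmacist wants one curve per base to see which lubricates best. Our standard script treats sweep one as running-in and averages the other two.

These bases are true solutions, with no dispersed fat or oil. That decides how I treat the repeats.

With an emulsion such as cheese spread, I would distrust the script. Sliding seems able to fuse fat droplets into a film that reduces later friction by a different amount for each recipe. There I would report the mean first sweep of fresh portions and keep subsequent sweeps for judging shear stability. Dissolved glycerol and sorbitol offer no droplets to fuse, so the third sweep sees the same liquid as the first. Any early settling is most plausibly the surfaces bedding in.

I'll run the script as it stands. For each loading, I'll drop sweep one and average sweeps two and three at each speed. Then I'll calculate the mean and standard deviation across the four loadings, which are my replicates. After the usual glance at the raw traces for bubbles or load glitches, I'll compare the bases at matching speeds and send the pharmacist the three curves.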